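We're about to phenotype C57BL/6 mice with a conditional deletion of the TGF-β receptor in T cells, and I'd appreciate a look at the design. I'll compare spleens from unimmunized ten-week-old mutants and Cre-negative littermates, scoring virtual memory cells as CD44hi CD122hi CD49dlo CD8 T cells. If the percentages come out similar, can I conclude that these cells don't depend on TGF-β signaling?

No, because similar percentages could conceal two real effects. Losing this receptor pushes the Ly49+ and Ly49− cells within your gate in opposite directions, so one change can offset the other. Other groups' results aren't uniform, which makes a small trial run in your line the right first move.

Use a few mutants and a few littermates, and put clone 14B11 against Ly49C/F/I/H in a free channel. After excluding dead cells and doublets, draw your planned gate and read off the proportion that is Ly49+ in each mouse. Multiply that mouse's gate percentage by one minus this proportion to get its Ly49− percentage. Fix some spare cells to verify that the Ly49+ subset is enriched for Helios. Calculate numbers per spleen too, since percentages also move when other CD8 populations expand.

Now compare the genotypes using the whole gate, and repeat using only Ly49− cells. If you get essentially the same answer, proceed with your design. If the answers part materially, carry the Ly49 stain through the entire cohort and show each subset alongside the combined figure.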